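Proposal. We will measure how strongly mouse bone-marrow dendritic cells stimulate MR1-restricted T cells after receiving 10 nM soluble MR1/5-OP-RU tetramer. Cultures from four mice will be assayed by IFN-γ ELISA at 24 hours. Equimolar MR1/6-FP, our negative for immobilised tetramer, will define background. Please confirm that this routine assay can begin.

Review. Your baseline comes entirely from a substance added in a new context. A baseline with activity of its own conceals part of the effect. In weathering research, subtracting fresh crushed rock can even give negative product yields, probably because grinding makes it unusually extractable. Any cytokine elicited by 6-FP would similarly make your cells look like weak presenters.

With human dendritic cells, high-dose MR1/6-FP can activate a clone that is unresponsive to it when immobilised. The evidence is narrow and the cause unknown, so in mice I only suspect it. Before starting, titrate both reagents from 0.01 pM to 10 nM in complete co-cultures, including some without tetramer. Proceed at a dose where 6-FP matches those cultures and 5-OP-RU gives a clear, submaximal signal.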